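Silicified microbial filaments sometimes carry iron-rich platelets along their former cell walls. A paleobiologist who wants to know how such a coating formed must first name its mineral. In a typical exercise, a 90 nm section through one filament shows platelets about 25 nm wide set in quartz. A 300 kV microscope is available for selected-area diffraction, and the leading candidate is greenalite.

Each platelet is much smaller than the section is thick, so electrons also cross quartz, generating double-diffraction spots that subtracting quartz reflections cannot remove. Because quartz amorphizes faster than greenalite at this voltage, use the beam to eliminate both sets. Photograph the fossil first and test a dispensable platelet, as safe doses are unmeasured. Irradiate the selected area with a moderately spread beam until only platelet spots and a halo near 4 Å remain. Then record edge-on patterns. Several silicates have 7.2 Å layers, so greenalite also requires its roughly 23 Å superlattice.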